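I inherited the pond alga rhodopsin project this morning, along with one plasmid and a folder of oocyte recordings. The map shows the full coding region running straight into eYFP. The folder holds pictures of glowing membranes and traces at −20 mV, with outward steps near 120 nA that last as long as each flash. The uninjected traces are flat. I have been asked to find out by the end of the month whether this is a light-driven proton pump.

A clamp recording reports on the whole construct, including whatever has been attached to the rhodopsin. That matters when traces are flat, because a C-terminal tag can shut down a working pump and poor delivery can hide one. With a silent clone, I would be making an untagged version and another with an N-terminal leader and the Kir2.1 trafficking signal ahead of eYFP.

But these traces show about 120 nA from the very plasmid I was given. The pictures alone would not have convinced me that it works, but the currents do. I have no reason to reclone, and can spend the month identifying what carries the charge.

First I'll make fresh cRNA and put about 30 ng into each oocyte. The cells get two to three days at 16°C with 1 µM all-trans-retinal. I'll keep some from that batch uninjected and give others an established pump, so that I can recognize light artifacts or a bad batch.

Next I need the full voltage range, −120 to +30 mV, subtracting the dark baseline at each step. An outward response at −20 mV alone cannot distinguish pumping from passive flow.

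Then come the solution swaps, with N-methyl-D-glucamine standing in for sodium and aspartate for chloride. If protons carry the current, it should survive both. I'll wash back each time to check for rundown.

After that I'll take the bath from roughly pH 5.6 to 8.8 and repeat the voltage steps. An outward pump should slow against external acid and a negative interior without changing direction. If I see reversal, I'll suspect a channel and sequence the plasmid, looking first at the conserved helix III arginine, where a single change can open a proton pathway.

If those checks all fit, I'll write it up as an outward proton pump using the existing fusion.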